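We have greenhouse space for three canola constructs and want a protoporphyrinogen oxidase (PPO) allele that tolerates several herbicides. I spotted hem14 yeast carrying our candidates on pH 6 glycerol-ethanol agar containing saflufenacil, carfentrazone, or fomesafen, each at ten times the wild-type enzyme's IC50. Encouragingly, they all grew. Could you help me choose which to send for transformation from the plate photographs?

Your plates share one pH and contain only tenfold the IC50, so sensitive alleles could easily grow. Yeast can require several hundredfold. Before choosing constructs, run wild type through twofold dilutions of each herbicide at pH 3 and pH 6. Tentative targets are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, since acidity helps the former and hinders the latter. Advance candidates that grow where wild type scarcely does. Fomesafen may never suppress this yeast despite its potency, in which case tolerance needs enzyme or plant evidence.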